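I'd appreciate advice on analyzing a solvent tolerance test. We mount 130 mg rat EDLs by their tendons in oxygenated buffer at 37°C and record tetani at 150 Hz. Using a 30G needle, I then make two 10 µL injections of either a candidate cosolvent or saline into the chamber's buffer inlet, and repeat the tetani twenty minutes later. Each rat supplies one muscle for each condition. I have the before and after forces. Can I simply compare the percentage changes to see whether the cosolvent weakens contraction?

An isolated EDL loses force when a needle travels lengthwise through its fibers, with two 30G passes costing roughly 30% of the maximum even without fluid. Your needle enters the buffer inlet and never touches the muscle, so that loss cannot occur. Your proposed comparison is appropriate.

For each muscle, calculate 100 × (force after − force before) / force before. Within each rat, subtract the saline muscle's change from the cosolvent muscle's change. Report the mean of those differences with its confidence interval, using a paired t test if the differences are reasonably close to normal. The saline partner accounts for the addition of fluid and for ordinary rundown over twenty minutes.

As usual, confirm that starting specific forces are within your normal uninjected range, and state the final cosolvent concentration in the bath. You need no puncture correction or pierced control group. If force falls further with cosolvent than with saline, read that as an effect of the cosolvent at that concentration and exposure time.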